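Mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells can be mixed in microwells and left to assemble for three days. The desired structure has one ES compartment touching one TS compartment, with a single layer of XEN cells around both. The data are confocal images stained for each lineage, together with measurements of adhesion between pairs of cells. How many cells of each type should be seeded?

Each image largely records contacts made in the first 24 hours, after which cells lose mobility. During that time, TS and XEN compete for a limited ES surface. XEN binds ES at roughly 0.8 nN and TS binds it at roughly 0.6 nN, so XEN tends to take whatever surface it can cover.

It follows that TS attaches most readily when XEN runs short. About five XEN cells leave ES partly exposed and spread over both compartments later. About ten can enclose ES and exclude TS, with no change in adhesion. Adding XEN to improve the coat can therefore destroy the arrangement.

Seed five or six ES, twelve to sixteen TS and four or five XEN cells per microwell, then vary only XEN. Stain on days 1 and 3. Choose a dose that leaves ES partly uncovered on day 1 and gives direct ES–TS contact inside a shared coat on day 3.

The threshold is imprecise and results differ between labs, so confirm it with this titration in your own lines.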